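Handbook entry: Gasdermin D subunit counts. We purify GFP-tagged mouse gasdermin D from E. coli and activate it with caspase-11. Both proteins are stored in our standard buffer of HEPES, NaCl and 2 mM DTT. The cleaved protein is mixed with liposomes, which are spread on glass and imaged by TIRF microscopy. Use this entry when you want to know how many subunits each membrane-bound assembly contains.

Do not run this assay in the storage buffer. Although DTT is meant to protect cysteines, 1 mM DTT, TCEP or 2-mercaptoethanol can suppress stable membrane association of nanomolar gasdermin D.

1. Dilute and incubate in neutral HEPES-buffered saline without reductant. Do not add oxidant, which is unnecessary.
2. Calculate carryover as stock reductant concentration divided by dilution factor, summed over both proteins. A twentyfold dilution of our caspase contributes 100 µM DTT. No safe dose is established, so exchange its buffer just before use.
3. Test for S-acylation, because protein from E. coli can already carry it, mainly at Cys192. Block free thiols with N-ethylmaleimide, cleave thioesters with hydroxylamine, capture the exposed thiols and immunoblot. Include C192A and a control without hydroxylamine. Identifying the fatty acid requires mass spectrometry.
4. Incubate 2 nM cleaved protein for one hour with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2, then form the bilayer. Binding is poor without anionic lipid. Dilute crowded samples only after incubation, because concentration affects assembly size.
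5. Prepare an uncleaved sample and a cleaved sample with 1 mM DTT alongside. Both should give fewer spots. Results differ between labs, so measure the DTT effect in your own batch and titrate any reductant you cannot remove.
6. Compare dilution-corrected spots per area before looking at brightness. Uninserted protein can wash away, so failed assembly may leave empty membrane rather than monomers.
7. Fit brightness with Gaussians centered at integer multiples of monomeric GFP brightness, and correct for nonfluorescent tags. Expect mostly dimers and trimers at 2 nM and larger assemblies at 20 nM.

Record density and size separately, and use a leakage assay for any claim about function. Do not record a DTT effect as deacylation, since disturbed thiol interactions could also contribute.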